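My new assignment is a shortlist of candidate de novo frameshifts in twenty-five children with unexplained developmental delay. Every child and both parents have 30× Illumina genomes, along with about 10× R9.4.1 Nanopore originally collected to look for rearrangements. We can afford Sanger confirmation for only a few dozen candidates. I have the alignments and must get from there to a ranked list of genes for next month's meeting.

Most people would start by calling from all the reads, then subtracting parental variants. Here that could triple calling error, however well matched the training, because sparse, noisy Nanopore reads blur good Illumina evidence, especially for indels. False indels in children and missed ones in parents would both look de novo.

I will build the shortlist from Illumina-only calls, since we are well above 15×. Experience elsewhere is inconsistent, so I will first test a held-out truth genome at our depths, combining only if indel (1 − joint F1)/(1 − Illumina F1) comes out below one.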